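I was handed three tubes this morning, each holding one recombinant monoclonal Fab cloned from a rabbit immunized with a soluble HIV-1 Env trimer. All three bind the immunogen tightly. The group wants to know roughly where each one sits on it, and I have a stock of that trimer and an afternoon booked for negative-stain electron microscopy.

Do I need a second trimer? I would if I were listing the epitopes targeted by a serum. In that mixture, minor antibodies can go unseen on the immunogen and yet appear on a related Env, so I would map with both and combine the results. Here each tube contains a single Fab that is known to bind, and there is no minor population to overlook. The immunogen is enough. I will complex each Fab with it separately, purify by size exclusion, image the complexes and assign the three footprints.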